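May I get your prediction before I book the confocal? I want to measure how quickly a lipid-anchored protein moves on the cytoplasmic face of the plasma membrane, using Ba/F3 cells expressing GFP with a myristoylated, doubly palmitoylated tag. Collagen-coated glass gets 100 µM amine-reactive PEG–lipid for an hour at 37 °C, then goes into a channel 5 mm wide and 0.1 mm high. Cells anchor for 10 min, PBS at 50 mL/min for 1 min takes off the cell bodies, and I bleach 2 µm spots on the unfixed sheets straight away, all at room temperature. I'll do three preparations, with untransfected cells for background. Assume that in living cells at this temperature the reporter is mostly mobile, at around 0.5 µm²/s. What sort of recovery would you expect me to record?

I'll follow the reporter from the living cell to the recovery curve. It starts in the inner leaflet, held by three acyl chains. Shearing removes the cytosolic and most of the vesicular pools, leaving the molecules in the bottom membrane with their GFP facing the buffer. Could those escape before I measure them? A triply acylated protein desorbs very slowly, and the soluble enzymes that remove palmitate have largely washed away. Loss would have to occur within seconds to distort a recovery, so I would expect at most gradual dimming over the session.

Next I wonder whether the reporter still sits in a representative bilayer. The flow gives a wall stress of roughly 100 Pa, enough to rip off cell bodies, but the retained membrane lies flat and lipid packing relaxes almost immediately when flow stops. The PEG–lipid tethers occupy the outer leaflet and hold it on a hydrated cushion, without binding the reporter. They may add some drag, while losing cortical actin may remove some. I would allow roughly a factor of two for these effects. Abolishing recovery would take fragmentation or immobilisation on the scale of the spot, which is unlikely in the middle of a uniform sheet.

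Finally, bleached molecules must be replaced from that sheet alone. A spot 2 µm across covers about 4–6% of a footprint roughly 8–10 µm wide, so the plateau will fall slightly short even if everything moves. Normalising to whole-sheet fluorescence corrects this.

I expect fast, mostly complete recovery, with a diffusion coefficient near the live-cell 0.5 µm²/s. Taking 2 µm as the diameter, the half-time is about 0.22r²/D, or roughly 0.4–0.5 s, approaching a plateau within 5–10 s. I would book the confocal, keep the bleach to about 50 ms or less, and image every 50–100 ms, away from the torn edges.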